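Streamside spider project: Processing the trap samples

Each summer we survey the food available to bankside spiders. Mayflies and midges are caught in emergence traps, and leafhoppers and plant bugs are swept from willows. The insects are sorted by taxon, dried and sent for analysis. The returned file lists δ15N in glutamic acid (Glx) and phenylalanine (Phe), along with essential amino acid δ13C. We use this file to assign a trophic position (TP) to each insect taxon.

A separate enrichment term is needed when the tissue comes from a spider, whose own feeding step appears to raise Glx−Phe by about 1.9‰ rather than 7.6‰. This file contains only insects from lower in the food web, so use the standard equation.

1. Confirm the sample identities against the sorting sheet. Sweep nets also catch spiders, and any that were included would read about 0.75 too low.

2. Estimate f, the fraction of protein derived from algae, for each sample from its essential amino acid δ13C. Take the most care here, because an error of 0.1 in f moves TP by about 0.15.

3. Count protein derived from leaf litter as terrestrial. An insect can grow up in a stream and still depend on fallen leaves, so habitat alone does not establish f.

4. Calculate the baseline as β_mix = 3.4 × f − 8.4 × (1 − f). Algae and C3 plants start with very different Glx−Phe values, and the baseline must reflect their shares.

5. Calculate TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64. One enrichment value serves throughout, because the chain leading to these insects consists of ordinary steps.

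6. Propagate the uncertainty in f, the measurements and the constants, so that small differences are not overinterpreted. Use standard deviations of 0.6‰ for enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

7. Report the results without adjusting β to put supposed herbivores at 2. Omnivory can lift them to 2.5 or more, and microbial steps can bring detritivores to about 3. Forcing them to 2 would erase real links in the chain.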